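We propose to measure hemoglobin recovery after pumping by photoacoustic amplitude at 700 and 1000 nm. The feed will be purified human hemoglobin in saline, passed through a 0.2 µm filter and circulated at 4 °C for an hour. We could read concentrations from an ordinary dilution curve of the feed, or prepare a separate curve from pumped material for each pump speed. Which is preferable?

Reviewer's comment: Comparing optical signals before and after rough handling makes me ask whether the handling changes the sample's structure. If an absorber escapes from particles, its signal may shift with no change in amount, perhaps because scattering changes. Concentrated blood behaves this way, losing about 1% of its apparent hemoglobin per percent of cells lysed, which could pass for poor recovery.

That requires intact cells at the outset. Your feed is a filtered protein solution, so the hemoglobin is as free before pumping as after it, and there is nothing to lyse.

Take the first option. Make one dilution series spanning the expected concentrations, keep the geometry fixed, normalize for fluence and gain, and solve for both hemoglobin forms. Read every pump speed against that curve.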